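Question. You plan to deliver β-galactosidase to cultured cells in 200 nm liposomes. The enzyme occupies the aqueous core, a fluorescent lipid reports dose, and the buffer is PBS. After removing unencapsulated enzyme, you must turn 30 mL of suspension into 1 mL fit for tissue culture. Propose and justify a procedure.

Model answer. The payload is unattached, whereas dose is read from a structural component. Separations can remove weakly held material and spare the framework. For example, a small RNA can fall off ribosomes during extraction and centrifugation while the ribosome profile stays excellent. Here, enzyme could escape during removal of microbes despite good lipid recovery, making the formulation seem ineffective.

In baculovirus, filtering the concentrate can sharply cut delivery of enclosed protein with little change in titre, probably through envelope damage. Whether these liposomes are vulnerable needs testing. I would filter the dilute suspension at 0.45 µm, concentrate aseptically and culture a sample for contamination. Before allowing any later filtration, I would compare enzyme delivery to cells from filtered and unfiltered portions at equal, non-saturating lipid doses.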